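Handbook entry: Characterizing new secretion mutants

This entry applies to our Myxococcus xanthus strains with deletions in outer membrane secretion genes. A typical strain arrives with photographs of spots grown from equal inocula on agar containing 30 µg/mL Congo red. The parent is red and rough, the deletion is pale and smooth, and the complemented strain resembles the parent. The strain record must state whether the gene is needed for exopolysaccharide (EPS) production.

Leave the EPS field blank until you have measured survival on the dye and used other stains. Routine Congo red concentrations can inhibit envelope mutants, and fewer cells leave less material to stain. Complementation restores dye resistance too, so rescue fits either explanation.

1. Spot the parent, deletion, complemented strain and a known EPS-deficient control on matched plates with and without Congo red. Incubate for five days at 33°C. Score growth separately from color, because thin growth only on dye suggests toxicity.

2. Plate tenfold dilutions in triplicate on 1.5% agar with and without dye. Do this even if the spots look healthy, because a dense inoculum can conceal heavy losses.

3. Calculate plating efficiency as colony-forming units (CFU) per mL with dye divided by CFU per mL without it. Divide the parent's efficiency by the mutant's to obtain fold sensitivity. This allows for differences in starting viability.

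4. Spot all four strains on separate 0.5% agar plates containing 50 µg/mL calcofluor white or 20 µg/mL trypan blue. These stains are needed because a sensitive strain may also lack EPS. Confirm comparable growth and poor staining of the negative control, and lower the concentration of any dye that inhibits growth.

5. If the mutant is sensitive, compare its susceptibility to vancomycin, rifampin and ampicillin with the parent's. Increased sensitivity to the bulky or hydrophobic drugs, but not to the smaller ampicillin, supports a leaky outer membrane. Use several probes, since any one may miss a defect.

6. Record reduced survival with normal alternative stains as "Congo red sensitive, no detectable EPS defect." Record reduced EPS when growth is comparable and several stains are weaker. Plate stains are qualitative and can miss modest changes.

Evidence on how often this sensitivity occurs is thin, so check each strain. If growth and plating efficiency are unaffected, toxicity is unlikely.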